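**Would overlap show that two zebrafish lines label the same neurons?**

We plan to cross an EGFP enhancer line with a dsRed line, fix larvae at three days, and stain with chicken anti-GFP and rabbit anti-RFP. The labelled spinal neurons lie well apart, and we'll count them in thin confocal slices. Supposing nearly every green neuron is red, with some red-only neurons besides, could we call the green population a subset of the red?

**Best answer**

Stacked cells can fake overlap, but well-spaced neurons in thin slices dispose of that. What concerns me is that you infer two molecules from two probes. Whenever one probe also binds the other's target, cells with only that target light up twice, while the reverse class looks perfectly clean. If your anti-RFP binds EGFP, even two entirely separate populations could give exactly your "subset".

Some rabbit anti-RFP antibodies do recognise EGFP. The evidence is slim and comes from cultured cells, so in fish it's a suspicion, but you can't claim co-expression until it's excluded. Stain EGFP-only siblings with the full antibody mixture and image them at identical settings. Their green neurons should be red-negative, including the brightest. If they're red, omit the anti-RFP. Should the signal vanish, replace that antibody and repeat, confirming that dsRed-only siblings still stain before you count.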